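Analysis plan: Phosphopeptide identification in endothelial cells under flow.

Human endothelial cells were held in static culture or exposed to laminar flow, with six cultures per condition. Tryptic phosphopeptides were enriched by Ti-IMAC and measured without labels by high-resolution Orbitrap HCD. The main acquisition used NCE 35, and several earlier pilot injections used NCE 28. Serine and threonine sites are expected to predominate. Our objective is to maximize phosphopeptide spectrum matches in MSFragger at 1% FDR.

Rationale. The main runs will receive a fully labile search, in which phosphate appears only as a mass offset. Conventional searching assumes that fragments retain phosphate, whereas most lose it at NCE 35. A hybrid search allows for both outcomes, but adds many positional candidates with little supporting signal. We anticipate roughly 15% more matches from fully labile than from hybrid searching. The expected benefit would be a few percent for TMT samples and negligible around NCE 25.

Search. Phosphorylation will be removed from the variable modification list. Labile mode will use offsets of 0, 79.96633, 159.93266 and 239.89899, allowed on S, T and Y. Multiply phosphorylated peptides will be handled by these summed offsets, which can identify a sequence after its phosphates dissociate. Delta mass localization will be active, with a fragment remainder of −18.01056 to represent phosphoric acid loss. No diagnostic or peptide remainder ions will be specified. Neutral loss removal will remain on because water loss imitates the remainder.

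Validation and localization. Mass shifts will be written out as variable modifications, and matches will be rescored by Percolator and filtered to 1% FDR. As the search cannot resolve multiple sites, PTMProphet will assign positions in lability mode. Its phosphoric acid neutral loss will be omitted to prevent dehydrated fragments from misdirecting assignments.

Pilot runs. The best configuration at NCE 28 is uncertain. Representative files will be searched with variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3, at the same FDR and total phosphate limit, and the most productive split will be used for those runs.

Checks. The anticipated margins have a narrow evidence base and concern identification only, so we will also run that comparison on two main files. We will report spectra, unique phosphopeptides and confidently localized sites separately, because additional matches often repeat known peptides. A sample of newly assigned spectra will be reviewed manually for backbone coverage and remainder ions.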